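Cloning amplified transcripts is meant to reveal which sequence a plant gene expresses. When duplicated first exons give two forms, however, one primer can favour the rarer, probably because their untranslated leaders differ. That form wins in every replicate, and picking more clones leaves the bias intact.

Mapping transposon insertions by PCR has a similar weakness. Some junctions between transposon and chromosome yield very few reads, probably owing to local sequence, so requiring a typical count rejects real insertions. In each case, the output reflects ease of recovery as well as what was present.

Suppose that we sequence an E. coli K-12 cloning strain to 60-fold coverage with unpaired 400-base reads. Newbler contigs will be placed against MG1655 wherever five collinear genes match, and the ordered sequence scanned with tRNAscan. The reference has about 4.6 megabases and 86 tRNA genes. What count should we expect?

Assembly and placement select among sequences much as those PCRs do, though by another mechanism. Long repeats break contigs, and short contigs fail placement. Because tRNA genes are concentrated in repeats, the count will be low even in a nearly full-length draft, and could be misread as gene loss.

For this pipeline the known figure is about 46. Tandem arrays at contig breaks tend to be absent in their entirety, and most tRNAs in rRNA operons are absent too. Additional coverage does not bring them back.

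1. Take 39–53 as a working range, remembering that it is not validated.
2. Run the same predictor on MG1655 to separate annotation differences from assembly losses.
3. Align the draft to the reference, and accept losses at the usual repeat breaks.
4. Investigate any isolated tRNA gene missing from unique sequence before ordering more reads.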